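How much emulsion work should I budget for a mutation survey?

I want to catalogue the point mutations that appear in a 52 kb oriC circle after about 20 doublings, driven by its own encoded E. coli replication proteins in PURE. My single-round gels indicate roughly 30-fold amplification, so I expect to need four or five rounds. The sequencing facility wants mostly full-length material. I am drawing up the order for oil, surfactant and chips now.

You may need none. Ordinary bulk passaging risks filling your library with fast-replicating deletion circles, but these probably arise by breakage and religation, so limiting their formation can suffice even with shared proteins. Before ordering, pilot dialyzed bulk reactions with 8% (w/v) dextran 200,000 inside and outside, every round. Start from clean DNA and run a dextran-free comparison for at least three rounds. If full-length amplification stays steady without accumulating smaller bands, sequence that material. Support covers only short series, so a longer survey might still need emulsions.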